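A cellular reporter is meant to tell you which residues a bacterial sensor kinase needs: mutate one, and see whether the response fails. But I read that a badly weakened kinase can still drive the full response. Its defect emerges when the purified protein's self-phosphorylation rate is measured.

Detergent extraction, used to judge how firmly proteins associate with membrane rafts, has a similar weakness. In the cold, even loosely held protein stays insoluble, while at body temperature even firmly held protein dissolves. Strains that differ can look alike until tested near 20 °C.

In both, the measurement stays level while the property of interest changes a good deal. Now for my own job.

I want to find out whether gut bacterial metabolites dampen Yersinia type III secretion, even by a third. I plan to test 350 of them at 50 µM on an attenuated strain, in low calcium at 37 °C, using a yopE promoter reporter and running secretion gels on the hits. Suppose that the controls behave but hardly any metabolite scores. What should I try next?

My promoter sits downstream of secretion as that cellular response sits downstream of the kinase. A mildly active metabolite would resemble the loosely held protein in cold detergent, with a real change scored as none. The yop reporter responds through feedback that appears to need about 70% inhibition, though few compounds support that figure. Reductions of 30–50% can leave it unmoved, so I could dismiss exactly the metabolites I want.

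Relaxing the cutoff would probably just admit noise, and I have no established equivalent of the intermediate temperature. I should follow the kinase example and assay the activity itself, on all 350 metabolites, including every reporter negative.

I'll treat a YopM–β-lactamase strain for two hours at 37 °C in low calcium, then assay the supernatants with nitrocefin, scaling between vehicle and secretion-null controls. I'll set the cutoff from replicate noise, aiming to catch 30% inhibition. After excluding toxicity and β-lactamase inhibition, I'll confirm hits on gels of native secreted proteins.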